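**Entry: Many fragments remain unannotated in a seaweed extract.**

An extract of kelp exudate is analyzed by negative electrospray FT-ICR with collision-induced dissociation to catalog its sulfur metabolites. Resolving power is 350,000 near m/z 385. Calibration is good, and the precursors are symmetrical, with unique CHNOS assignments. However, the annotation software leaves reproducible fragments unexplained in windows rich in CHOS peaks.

The formula search omitted phosphorus and halogens, although kelp and seawater contain them. Ions carrying P, Cl or F can sit unresolved within a CHOS peak, which here is 1.1 mDa wide (m/R). Software that demands subformulas will reject their telltale losses.

**Action:** Turn that filter off and restore unassigned peaks. Recalibrate against CO₂ and H₂O losses. In each window, subtract measured product masses from those of all singly charged precursors. Match the results to an extensive negative-ion loss list including, for example, HCl (35.9767), HF (20.0062) and HPO₃ (79.9663). Allow ±0.2 mDa initially and refine this with standards. Separate the matches that conflict with each formula, and compare their frequency with decoy hits at several tolerances.

**Interpretation:** A recurring excess suggests a mixed or misassigned peak. Reassign it with the implicated elements. This inference has not been validated by spiking, so seek better resolution or ³⁷Cl at +1.9970 Da, about 32% of the chlorinated ion's signal per atom. Finding ³⁴S does not rule out a second composition.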